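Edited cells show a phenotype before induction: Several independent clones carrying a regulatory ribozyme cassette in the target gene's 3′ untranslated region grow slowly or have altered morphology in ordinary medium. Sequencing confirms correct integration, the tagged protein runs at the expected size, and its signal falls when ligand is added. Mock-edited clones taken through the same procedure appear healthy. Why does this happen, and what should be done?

The cassette is probably changing expression without ligand. Ribozyme switches often cleave appreciably in their uninduced state, and the insertion itself can destabilise the transcript. Insertion can also raise expression, so measure the direction at your locus. Correct protein size and a ligand response don't establish normal starting abundance, while independent clones and healthy mocks argue against cloning artefacts.

1. Compare clones with parental cells, each with and without ligand, by growth, RT-qPCR and a western blot using an antibody against the native protein, since the parent has no tag. Reduced uninduced levels support basal knockdown, and rescue with a cDNA lacking the cassette confirms that the target is responsible. Raised levels and a defect that eases over several cycles in ligand suggest overexpression. Induction may then leave nearly parental levels, in which case you need stronger depletion or conditional deletion.
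2. If levels are low, test a catalytically dead cassette at the same position. If expression and growth recover, the cause is leaky cleavage, so use a tighter switch or fewer copies. If expression stays low, move the insertion away from regulatory elements and polyadenylation signals, and add insulating spacers. Screening designs in a luciferase reporter carrying this UTR saves a round of editing.
3. If abundance is normal, test a tag-only clone, because a full-length tagged protein can still function poorly. Move or shrink the tag if necessary.
4. If the ligand is tetracycline or guanine, try tetracycline-free or dialysed serum straight away, since ordinary medium may be partly inducing the switch.

If the gene tolerates little change in expression, consider inducible CRISPRi, which leaves the locus intact. Freeze early passages meanwhile, because slow clones select for compensating changes.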